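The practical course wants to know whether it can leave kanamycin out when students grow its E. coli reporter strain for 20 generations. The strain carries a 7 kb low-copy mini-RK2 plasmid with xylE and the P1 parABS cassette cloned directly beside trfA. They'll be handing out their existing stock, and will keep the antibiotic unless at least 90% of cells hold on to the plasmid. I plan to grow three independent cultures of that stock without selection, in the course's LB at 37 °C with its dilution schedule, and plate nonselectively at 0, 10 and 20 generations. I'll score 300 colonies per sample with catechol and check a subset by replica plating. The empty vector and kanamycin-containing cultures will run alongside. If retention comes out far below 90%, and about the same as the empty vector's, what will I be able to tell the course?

Retention no better than the empty vector's would suggest that the cassette gives no net benefit in this construct, but it would not tell you why. The cassette might be mutated or poorly expressed. It might also be active, with ParB spreading from parS and dampening the neighbouring trfA, so that poorer replication offsets better partitioning. You therefore could not conclude that P1 partitioning does not work. The course, though, is handing out this very stock, and each of those explanations leaves its students with the same shortage of plasmid-bearing cells.

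What could mislead the course is apparent loss that is not real. If xylE were silenced or mutated, colonies could stay white with catechol while keeping the plasmid. Your replica plating covers that, since such colonies should still resist kanamycin. Silencing of both markers deeply enough to mimic wholesale loss is much less likely, and cells that no longer expressed the reporter would be of no use to the class anyway. The cultures grown with kanamycin will also show whether the stain reliably detects carriers.

A stock that had already lost much of its plasmid would show up at generation zero. Faster growth of plasmid-free cells could exaggerate the apparent rate of loss at division, but the same competition will occur in the students' flasks, so it belongs in your answer. You are using their medium, temperature and dilution schedule, which removes the usual doubt about whether the result transfers. Sampling error is small too, as 300 colonies give a margin of about six percentage points at worst, and three cultures guard against one unlucky lineage.

If that is the result, you can tell the course with considerable confidence that its existing stock does not meet the 90% requirement over 20 generations without selection, and that it should keep the kanamycin. The cause would remain open, but their decision does not depend on it, so run the test as you have planned.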